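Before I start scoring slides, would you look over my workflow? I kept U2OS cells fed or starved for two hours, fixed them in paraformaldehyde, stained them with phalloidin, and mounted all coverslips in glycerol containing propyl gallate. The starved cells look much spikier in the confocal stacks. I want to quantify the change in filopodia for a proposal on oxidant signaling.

Propyl gallate can inflate filopodia counts when living, starved cells encounter it, probably by converting their superoxide into the signal H₂O₂. That situation calls for a catalase control. Your cells met the compound only after fixation, when they could no longer signal or build protrusions, so here it simply slows bleaching.

Score the slides as planned. Hide the sample labels, apply one definition of a filopodium throughout, and record number and length separately. Then compare fed and starved means, treating each independent culture preparation as a replicate. You can keep your mountant.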